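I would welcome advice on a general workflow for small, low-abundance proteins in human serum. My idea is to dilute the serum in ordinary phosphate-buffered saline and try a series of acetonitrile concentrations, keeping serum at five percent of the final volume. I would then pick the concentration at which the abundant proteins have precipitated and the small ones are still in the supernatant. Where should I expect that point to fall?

With that diluent, expect no such point for the markers as a group. Abundant proteins precipitate mainly between 50% and 60% acetonitrile, so gentle conditions leave much of them behind. By the time you have added enough solvent to clear them from PBS, the small markers are leaving too. The same happens with 50 mm phosphate at pH 7.5. Dilute in water and there is a window at 60–65%, where most abundant protein is gone and the markers mostly remain dissolved.

Begin with one volume of serum, seven of water and twelve of acetonitrile. Allow an hour at 20 °C, and collect the supernatant after 10 minutes at 12,000 × g.

Next, test your targets individually, because some may be exceptions. Spike them intact into serum and run that recipe with water and PBS in parallel. Reconstitute the dried supernatants and pellets in identical buffer, and quantify targets and albumin in each.

Save your concentration series for any target that water also loses, covering 45–70% in water. For the rest, build the workflow on water and 60%.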